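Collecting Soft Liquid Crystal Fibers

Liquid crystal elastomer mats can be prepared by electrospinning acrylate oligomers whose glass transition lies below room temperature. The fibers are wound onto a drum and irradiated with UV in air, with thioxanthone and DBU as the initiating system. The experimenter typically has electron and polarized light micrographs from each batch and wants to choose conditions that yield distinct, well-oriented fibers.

These images arise from a race in which fibers merge and relax until crosslinking arrests them. Cooling looks protective, but it also delays gelation. Moderate heating can improve both shape and orientation, apparently because curing gains more than flow does. Begin, therefore, with the drum surface heated by infrared to about 50 °C, staying below the uncured clearing point. This guidance has only qualitative support in one chemistry. Test it by washing heated and unheated mats in dichloromethane and examining each under both microscopes.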